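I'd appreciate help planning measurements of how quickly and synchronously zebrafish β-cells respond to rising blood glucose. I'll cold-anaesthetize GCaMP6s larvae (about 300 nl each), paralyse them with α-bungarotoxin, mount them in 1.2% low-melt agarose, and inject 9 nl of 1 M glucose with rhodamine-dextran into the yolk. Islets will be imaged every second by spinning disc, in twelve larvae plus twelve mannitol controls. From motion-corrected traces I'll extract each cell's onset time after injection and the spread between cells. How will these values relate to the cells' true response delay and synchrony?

The measured onset is the sum of the time glucose takes to reach a stimulating concentration at the islet and the time the cell takes to respond. The dose is ample, since 9 nmol spread through 300 nl would give roughly 30 mM. However, it is deposited in viscous yolk and must diffuse out and cross the yolk syncytial layer before entering blood. Diffusion over 100 to 200 µm alone takes roughly tens of seconds to minutes, and transfer will vary with needle position. Delivery would need to take only seconds to be negligible, so it will probably rival or exceed the cellular delay.

That delay cannot simply be subtracted, because the islet receives a gradual ramp. Cells with different thresholds cross them at different times. As an illustration, thresholds 2 mM apart are crossed two minutes apart on a ramp of 1 mM per minute, but almost together after a sharp bolus. Electrical coupling may compress this spread without reliably removing it. Dextran cannot supply the correction, since it largely stays in the yolk and does not share glucose transporters. Mannitol tests osmotic and injection effects but says nothing about glucose arrival.

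Residual cold could also slow circulation and metabolism, although such small larvae rewarm quickly, so this should be minor once heart rate has recovered at about 28 °C.

The onset times will therefore overestimate the true delay, and the spread will probably understate synchrony, with some cells appearing unresponsive within the recording. Both values will substantially reflect release from the yolk. Instead, inject roughly 1 nl of 0.5 M glucose with dextran directly into the circulation, for example through the common cardinal vein, while imaging. Time each cell from dye arrival in the islet vessels, and give mannitol by the same route.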